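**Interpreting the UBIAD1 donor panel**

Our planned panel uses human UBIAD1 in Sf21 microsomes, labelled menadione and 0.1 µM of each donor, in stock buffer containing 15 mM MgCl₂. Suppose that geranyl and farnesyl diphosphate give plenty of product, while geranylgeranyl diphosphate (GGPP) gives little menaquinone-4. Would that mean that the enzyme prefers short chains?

1. Withhold that conclusion, because added magnesium suppresses the GGPP reaction in these microsomes and stimulates the other two.
2. Repeat GGPP unsupplemented, which avoids that loss.
3. Test every donor at 0, 0.1, 1, 10 and 30 mM MgCl₂, because labs get differing results.
4. Try pH 7.0 alongside 8.5, since preparations vary. Purified, yeast-made enzyme at 10 µM GGPP prefers the lower pH and responds positively to magnesium.
5. Judge preference from both shared and individually optimised buffers, and record the magnesium with each ranking.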